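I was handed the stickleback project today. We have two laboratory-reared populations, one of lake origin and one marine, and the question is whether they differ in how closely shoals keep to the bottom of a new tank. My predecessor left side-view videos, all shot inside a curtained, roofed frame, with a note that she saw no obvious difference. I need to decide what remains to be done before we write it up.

Matching depths could come from populations that really are alike, or from curtains that remove the exposure to which one reacts strongly. In zebrafish mutants, an enclosure can wipe out marked bottom-dwelling, and in other lines it can uncover surface-dwelling. That knowledge is narrow and may not carry over to sticklebacks, so I must check here.

My first thought was to try just our reference population without curtains. That would settle nothing, since a reference can stay put while the other population changes greatly.

I therefore need both populations in the frame and on an open table mid-room, with one tank, one water level and similar brightness. I will use fresh shoals of ten, wait five minutes, and film for ten. Each shoal supplies one average for each third of the depth. I will calculate lake minus marine in each setting, then subtract the curtained difference from the open one to estimate the interaction.

I can write "no difference under these conditions" only if the intervals from both settings exclude an effect worth caring about.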